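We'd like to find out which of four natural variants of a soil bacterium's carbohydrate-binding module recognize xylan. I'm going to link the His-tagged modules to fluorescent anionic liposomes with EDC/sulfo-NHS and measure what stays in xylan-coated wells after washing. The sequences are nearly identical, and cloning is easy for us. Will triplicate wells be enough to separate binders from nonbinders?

Replicates won't reveal a module that has been silenced by its attachment. Such silencing occurs with a viral receptor-binding domain on anionic liposomes, where even variants with identical lysines can fare differently. It remains an open question for your modules, and easy cloning makes the precaution cheap.

Put the same Avi-tag on the C-terminus of all four. Biotinylate with BirA, exchange the buffer three times, and verify the label by a neutravidin shift on SDS-PAGE. Use portions of a single streptavidin-liposome preparation, trying loadings around 4 nM protein with 1 µM lipid before settling on one for the whole set. Then run your triplicates, with blocker-only wells for each module.

Before believing any negative from a direct conjugate, apply serial dilutions of that free module and a working one to xylan and blocker-only wells, and detect their His-tags. If both recognize xylan, distrust the conjugate and use the tagged version. Call a module a nonbinder when a fresh, folded, unaggregated sample also fails in free form.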